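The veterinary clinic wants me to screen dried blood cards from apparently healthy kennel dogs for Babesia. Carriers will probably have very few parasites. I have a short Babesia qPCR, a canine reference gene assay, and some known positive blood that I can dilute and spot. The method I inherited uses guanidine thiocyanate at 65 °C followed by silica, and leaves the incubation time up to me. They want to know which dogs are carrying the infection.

I must choose the time by Babesia recovery. With scarce Plasmodium, overnight lysis like this can eliminate detection even as host DNA yield rises. That is not established for Babesia, but the dog gene could hide a similar loss.

I will start with one hour and purify immediately. Anything longer must match it on at least three weak spots, tested in duplicate. Assuming efficient PCR, relative parasite recovery is about 2^(one-hour Ct − longer Ct). Each batch will include a blank and a weak positive, and I will withhold negatives if that positive fails.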